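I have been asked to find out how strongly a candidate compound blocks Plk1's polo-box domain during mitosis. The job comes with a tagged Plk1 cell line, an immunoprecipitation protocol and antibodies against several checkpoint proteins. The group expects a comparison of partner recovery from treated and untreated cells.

I need to separate displacement from vanishing docking sites. Inhibiting Plk1 probably dampens Cdk1, so Cdk1-primed partners like BubR1 can fall by around half regardless of competition. I'll therefore follow PBIP1, whose site Plk1 makes itself. My readout will be the fractional drop in phospho-PBIP1 per precipitated bait, provided its phosphorylation survives in the input. I also need a resistant bait that still docks normally, since anything it loses wasn't directly displaced. Reports disagree about this indirect loss, so I'll look for it by blotting BubR1 there too.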